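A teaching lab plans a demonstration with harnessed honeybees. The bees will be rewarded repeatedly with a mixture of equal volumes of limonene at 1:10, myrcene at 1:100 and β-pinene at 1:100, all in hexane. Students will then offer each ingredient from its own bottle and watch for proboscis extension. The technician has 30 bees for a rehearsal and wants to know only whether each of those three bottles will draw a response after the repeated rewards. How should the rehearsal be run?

Test each ingredient at the dilution in its bottle, and report the proportion of bees that extend. This follows from how a score arises.

A bee's yes or no records whether a particular stimulus, after a particular history of rewards, is enough to bring out the proboscis. Averaging over bees estimates the chance of a response under those conditions.

That chance need not reveal which ingredient training first favoured. With this recipe, limonene gains an advantage from its higher concentration, and it alone matches the mixture in an opening test at 1:1000. In later tests at 1:100 and 1:10, all three match it. Someone ranking how well the ingredients were learnt would therefore have to start at 1:1000.

The technician, however, wants the chance of a response to these bottles after repeated rewards. That is exactly what the ordinary test estimates, so the steps are simple.

1. Put 5 µl of the mixture on filter paper. Present it for 6 seconds, feeding 1 M sucrose during the last 3.
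2. Give three such trials ten minutes apart and a fourth the next morning.
3. Offer limonene at 1:10, myrcene at 1:100 and β-pinene at 1:100 singly, unrewarded and in random order.
4. Between tests, present the mixture with a reward lasting 0.5–1 second.
5. For each bottle, divide the number of bees extending by the number tested, and attach a binomial confidence interval.
6. For a formal comparison with the mixture, take the bees that always respond to it and run three McNemar tests, each at 0.05/3.

A high proportion means that students can expect that bottle to work on the same schedule. Rehearse with the three bottles as they are, and approve each one that draws responses from most of the bees.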